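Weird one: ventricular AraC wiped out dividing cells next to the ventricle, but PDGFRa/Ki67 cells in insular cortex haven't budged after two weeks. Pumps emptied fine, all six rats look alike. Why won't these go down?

Most likely the AraC isn't reaching them. Insular cortex is several millimeters from the ventricle, and the drug is probably cleared by CSF flow, cellular uptake and metabolism before it diffuses that far, even with weeks of infusion. Six matching rats with ventricular depletion argue against faulty pumps.

To check, count PDGFRa/Ki67 cells at increasing distances from the ventricle in your existing sections, ideally against vehicle controls. Suppression in nearby callosum and striatum that fades laterally would confirm a delivery gradient.

There are two other possibilities. If the pumps ran out before perfusion, these progenitors can rebound within days, so check the dates and collect during infusion. Also, cells stalled in S phase can remain Ki67 positive. Stain for phospho-histone H3 now, and give EdU at 50 mg/kg two hours before the next perfusion to see whether they are really cycling. Inject it intraperitoneally, since a ventricular label would probably miss the insula too.

For the next attempt, I'd put the cannula in or just beside the insula, bilaterally if behavior is the readout. Pilot around 2% AraC at 0.5 µl per hour for a week, plus a lower concentration, and check NeuN and Iba1 for damage. Include vehicle cannulas, since the track itself stimulates proliferation, and confirm that insular counts fall before interpreting any behavior. Raising the ventricular dose will probably bring toxicity first. If you need widespread suppression, try systemic temozolomide, accepting a partial effect.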